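A hasty reader would call a malaria parasite gene essential because nobody can disrupt it. Yet the technique sometimes fails on dispensable genes too, and where few genes are truly needed, these failures can outnumber the real cases.

Yeast geneticists can likewise overcount places where a hybrid has lost one parent's DNA. Among tens of thousands of markers, short runs falsely suggest loss, probably through genotyping errors. Both searches offer many chances for error and few real events.

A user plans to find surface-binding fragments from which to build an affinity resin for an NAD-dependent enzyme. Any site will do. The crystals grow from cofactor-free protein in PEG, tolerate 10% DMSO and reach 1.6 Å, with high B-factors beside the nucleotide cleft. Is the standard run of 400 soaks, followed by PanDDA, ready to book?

This is another large search for exceptions with an unmeasured false-call rate, so errors could dominate the list. Each crystal corresponds to a tested gene or marker, and each density outlier to an apparent discovery. Loops left loose without NAD differ among crystals, and PanDDA reports those differences alongside ligands. You could end up coupling nonbinders to your resin.

We would change the crystals first, because even sharply diffracting apo crystals can yield mostly false events. Although any site would suit you, you don't need the cofactor pocket. Add saturating NAD, around 5 mM, before setting drops. Confirm that its density survives a mock soak, then send about 40 solvent-only crystals so that we can check the background.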